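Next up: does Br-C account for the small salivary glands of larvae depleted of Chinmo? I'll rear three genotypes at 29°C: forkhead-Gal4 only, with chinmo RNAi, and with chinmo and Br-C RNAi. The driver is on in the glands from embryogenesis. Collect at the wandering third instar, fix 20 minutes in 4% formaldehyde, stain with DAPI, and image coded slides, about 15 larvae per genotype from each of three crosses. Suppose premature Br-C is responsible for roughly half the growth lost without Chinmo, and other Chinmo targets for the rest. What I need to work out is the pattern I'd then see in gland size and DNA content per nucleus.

If this experiment misled you despite clean controls, I would first suspect that the second UAS construct had diluted Gal4 and weakened chinmo knockdown, mimicking rescue. Your driver-only group cannot reveal that. However, recovering half the growth would require a substantial return of Chinmo, which is unlikely from one extra construct with a strong, early driver at 29°C. Chinmo staining in younger glands, or a neutral second RNAi, would check it.

The other candidate is the collection stage. By wandering, normal glands are swollen with glue, whose production needs Br-C, so the double knockdown may lack some bulk even where growth has recovered. That could reduce the apparent size rescue, but it should not erase it, because much of the size reflects earlier endoreplication, which your DNA measurement follows.

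You should therefore see a partial rescue in both measures. Controls will have the largest glands and most DNA per nucleus, chinmo RNAi the smallest and least, and the double knockdown will lie clearly between them. Expect roughly half the deficit to be recovered, perhaps less for size, without requiring an exact midpoint, since DNA rises by doublings. Measure integrated, unsaturated DAPI signal through whole nuclei, and confirm Br-C loss before attributing the remaining deficit to other targets.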